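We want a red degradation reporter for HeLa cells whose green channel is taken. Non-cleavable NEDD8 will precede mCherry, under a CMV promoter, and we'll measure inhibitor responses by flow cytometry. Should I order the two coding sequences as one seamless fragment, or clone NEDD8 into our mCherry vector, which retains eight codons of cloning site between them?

The two routes differ in how tightly a folded domain abuts your fluorophore. Crowded fluorescent proteins sometimes give little light, probably because they fold or mature poorly, and a reporter that is meant to be scarce hides the defect well.

NEDD8 has this effect when fused directly ahead of EGFP in mammalian cells: the product is nearly dark, and cytometry misses most of its accumulation. For mCherry that is only a suspicion, but it would make effective inhibitors look weak.

I'd use the vector, because eight intervening residues can rescue the green version without sacrificing rapid degradation. Your junction still needs testing in HeLa. Block ubiquitin E1 with 10 µM MLN7243 for two to three hours, then divide the fluorescence increase by the increase in the fusion's band. Run a destabilized mCherry known to fluoresce on the same blot. If your ratio is severalfold lower, change the spacer or measure by blotting.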